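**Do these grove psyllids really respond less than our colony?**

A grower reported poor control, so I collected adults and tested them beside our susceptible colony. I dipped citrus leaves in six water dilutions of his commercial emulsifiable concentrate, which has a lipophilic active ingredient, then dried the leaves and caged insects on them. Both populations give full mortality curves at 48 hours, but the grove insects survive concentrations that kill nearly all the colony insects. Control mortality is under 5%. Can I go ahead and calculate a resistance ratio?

**Best answer**

Yes, you can. Survival on treated leaves can mislead when an unformulated lipophilic compound is applied without surfactant, since it may be dissolved but poorly delivered. You used a commercial emulsifiable concentrate, which already contains surfactants, so you have no need to add Tween-80 or redo the assay.

Start by correcting each population against its own control. With T as the proportion dead on treated leaves and C as the proportion dead on control leaves, corrected mortality is (T − C)/(1 − C).

Next, fit mortality against log concentration for each population and estimate both LC50 values. Divide the grove LC50 by the colony LC50, and calculate a 95% confidence interval for that ratio. An interval lying wholly above one supports reduced susceptibility. Compare the slopes too, because a single ratio describes nonparallel curves incompletely.

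Report the product, diluent and exposure time with the result. Field adults vary in age and previous exposure, so test their laboratory-reared offspring if you want to establish that the difference is inherited.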